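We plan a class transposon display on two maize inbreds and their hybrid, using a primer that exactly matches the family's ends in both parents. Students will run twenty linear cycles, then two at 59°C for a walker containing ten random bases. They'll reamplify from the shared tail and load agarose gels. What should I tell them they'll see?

Sequence divergence between inbreds would be the obvious concern, but your primer matches both.

The interesting feature is that signal requires one low-probability step and noise requires two. Given few tries, double successes are so uncommon that even an enormous pool of candidates contributes little.

Walker binding is probably that step. It completes a transposon-primed strand in one go, but must happen twice to make a product from anywhere else. Students who tally possible binding sites will predict overwhelming background, and may write off good bands as random.

Tell them to expect discrete bands that are actual transposon junctions, with the parents' bands appearing in the hybrid. Have each group also put each primer through round one by itself and reamplify it, which should leave a faint haze at most. Above all, check that the cyclers are set for just two cycles at 59°C. If a walker gives bands unaided, have that group repeat with one.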